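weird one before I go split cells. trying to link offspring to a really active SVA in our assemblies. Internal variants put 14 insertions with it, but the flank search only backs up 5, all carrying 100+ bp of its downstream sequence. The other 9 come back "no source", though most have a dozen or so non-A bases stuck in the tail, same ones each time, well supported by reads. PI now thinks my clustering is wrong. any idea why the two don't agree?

Your clustering is probably right. Those dozen bases look like a very short 3′ transduction, most likely the source's own target-site duplication (TSD), which sits immediately after its tail. SVA offspring can carry just that much, apparently without using a downstream polyadenylation signal. It's too short for the flank search to place, so "no source" wouldn't count against you.

The quickest check is to line up the nine tails, in SVA orientation, against the source's own tail, TSD and first 100 to 200 bp downstream, along with the five confirmed offspring. Do it by eye or with a plain string search. If the tag matches the bases right after the source's tail, starting with its TSD, and the long transductions begin with it too, you have independent support to show your PI and can count the tagged insertions as transductions. Twelve bases mean little genome-wide, but a lot at a position predicted in advance.

If the tag lies within the source's own tail, it's an inherited tail interruption, which still supports the lineage. If it's absent altogether, check other haplotypes of the source, then other cluster members and their flanks, since an active daughter or sibling could have made those insertions.

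Also confirm that the tag is separate from each offspring's own TSD and isn't common in unrelated SVA tails or flanks, since A-rich sequence matches easily by chance. Any of the nine without it may simply have been polyadenylated at the element's own end, so report those as assigned by internal variants only.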